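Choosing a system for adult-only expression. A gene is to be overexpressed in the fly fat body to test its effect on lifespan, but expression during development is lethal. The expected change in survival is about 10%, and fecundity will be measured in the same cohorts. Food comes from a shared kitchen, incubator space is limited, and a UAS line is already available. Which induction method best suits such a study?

I'd use GeneSwitch, induced with RU486 in the adult food. It works with your existing UAS line, needs only one incubator at 25°C, and compares genetically identical siblings, which matters because background alone can shift lifespan by 10%. S106 is the usual abdominal fat body driver, although it also expresses in the gut. GeneSwitch lines can leak, so first check that the cross gives the expected number of healthy adults without drug.

Pilot 50, 100 and 200 µM RU486 and take the lowest dose that gives good induction by qPCR or western. Remelt one batch of kitchen food, cool it below about 60°C, and split it, adding drug from an ethanol stock to one half and equal ethanol to the other. A little dye in both confirms even mixing. Use your own utensils to keep drug out of communal food, and handle it carefully, as it is a reproductive hazard.

Rear at controlled density, allow two days for mating, and then randomise to treatments. Aim for 150 to 200 flies per sex per condition, at 10 to 15 per vial, flipping every two days and rotating shelf positions. Count eggs over 24 hours once or twice weekly in those vials, and repeat with an independent cohort. Include the driver crossed to the background strain, with and without drug, because RU486 itself can alter feeding, fecundity and lifespan, especially in mated females.

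If leak is lethal or the drug affects your controls, the best alternative is the auxin-inducible AGES system with a fat body GAL4. It also runs at 25°C, typically with 5 to 10 mM auxin, but needs its own drug controls because auxin can affect feeding and metabolism. GAL80ts is preferable only if you can't modify the food, since it needs both 18°C and 29°C space, and the heat shortens life and alters egg laying.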